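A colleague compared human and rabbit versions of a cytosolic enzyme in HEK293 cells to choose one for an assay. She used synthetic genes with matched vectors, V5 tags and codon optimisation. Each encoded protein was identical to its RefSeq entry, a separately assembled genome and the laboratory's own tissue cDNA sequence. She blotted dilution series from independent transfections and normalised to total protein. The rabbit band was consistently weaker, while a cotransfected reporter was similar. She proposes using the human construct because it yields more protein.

Her approach is appropriate, and her choice is reasonable.

Comparisons of synthetic homologues can go wrong when one design depends on a single unconfirmed record. The original RefSeq entry for rhesus lymphocryptovirus gH, for instance, carries a likely assembly error near residue 614. It encodes a full-length, apparently well-conserved protein that lacks a cysteine and expresses very badly. In such a case, matching the vectors and verifying the inserts offer no protection. Every residue must be compared with an independently obtained sequence.

Her proteins, however, are each identical to a separate genome assembly and to cDNA sequenced from tissue. Those sources are independent of the reference and leave no disputed residue. She has no reason to resequence or rebuild either gene, and can finish the ordinary analysis.

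1. She should select exposures without saturated pixels, and use dilutions over which the signal falls in proportion to the amount loaded.
2. She should subtract local background from each V5 band and divide by the total protein signal in that lane.
3. For each independent experiment, she should divide the normalised rabbit value by the normalised human value from the same blot.
4. She should report those ratios with their average and spread. Dilutions of one lysate are technical measurements and do not count as additional replicates.
5. She should show the reporter measurements alongside them, since these argue against unequal transfection as the explanation.
6. She should state whether she blotted whole or cleared lysate. A cleared lysate measures soluble recovery, which may differ from total expression.

The supported conclusion is that the human construct gives more detectable protein in these cells under these conditions. Closely related proteins can truly differ in yield, although this blot does not identify why or describe their abundance in the original tissues. She can take the human construct forward to the usual activity check.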